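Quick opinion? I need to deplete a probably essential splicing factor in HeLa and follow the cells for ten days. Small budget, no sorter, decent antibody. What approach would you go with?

I'd use a doxycycline-inducible shRNA in a single lentiviral vector such as Tet-pLKO-puro. It's cheap, needs only puromycin selection, and lets you grow the cells before depleting anything essential.

Test three or four hairpins by western and keep the best two, plus a non-targeting control. Select pools in tetracycline-free serum with 1 to 2 micrograms per millilitre puromycin, then induce with 0.1 to 1 microgram per millilitre doxycycline, refreshed every two days. Blot on days 3, 6 and 10, because escapers can take over, and collect RNA around day 3, before dying cells confuse the splicing picture.

If lentivirus isn't an option, transfect siRNA at about 10 nM every three days, accepting more toxicity and less even knockdown.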